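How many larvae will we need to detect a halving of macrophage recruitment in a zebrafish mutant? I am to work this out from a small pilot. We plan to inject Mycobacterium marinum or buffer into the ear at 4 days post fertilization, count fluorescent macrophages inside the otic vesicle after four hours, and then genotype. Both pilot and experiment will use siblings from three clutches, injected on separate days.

The usual fear is that a single clutch will understate the variation, but this pilot spans three.

What bothers me more is that the calculation treats entry into a compartment as a measure of attraction to it. When cells arrive but stay outside, such a measure captures only a fraction of the response, and replication cannot recover the rest.

That applies to these larvae. Macrophages can be counted within the vesicle at 3 days, but a day later they tend to collect around it. My pilot could show so little interior recruitment that I would demand an enormous sample, or abandon a perfectly detectable phenotype.

So the region must be settled before the sample size. I will image widely in the pilot and find the distance from the wall at which infected and buffer-injected wild types have equal macrophage densities. That sets a fixed outer boundary. The means and variances for my calculation will come from interior plus surrounding counts, with buffer controls for each genotype. If we want to keep the interior count, both pilot and experiment must move to 3 days.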